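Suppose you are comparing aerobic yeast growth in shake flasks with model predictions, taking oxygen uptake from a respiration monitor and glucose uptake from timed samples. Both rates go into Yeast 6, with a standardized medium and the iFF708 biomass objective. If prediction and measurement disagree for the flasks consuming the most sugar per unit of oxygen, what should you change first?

**Cause:** At high glucose-to-oxygen ratios, this setup predicts too much growth because a loop carries heavy flux through a mitochondrial aspartate transport reaction. Correct uptake limits do not shut the loop, and neither does altering ATP maintenance.

**Fix:** Set both bounds of `r_1117` to zero, sparing the aspartate-glutamate exchanger. Retain the measured glucose and oxygen constraints, because good correlation with real growth needs them as well as the block. Recalculate every flask this way, including those at low ratios, before you revisit maintenance.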